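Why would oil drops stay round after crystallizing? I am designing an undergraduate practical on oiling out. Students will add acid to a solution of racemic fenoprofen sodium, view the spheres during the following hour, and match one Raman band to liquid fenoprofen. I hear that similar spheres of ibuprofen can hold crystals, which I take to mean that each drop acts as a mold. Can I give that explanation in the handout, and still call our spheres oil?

Offer the mold idea as an interpretation. With (S)-ibuprofen, early droplets are amorphous, while equally round particles beside a dissolving salt tablet contain crystalline material in roughly 20 minutes. Growth within a drop is the most plausible account, but a finished sphere doesn't reveal its history. Fenoprofen may or may not behave similarly.

Your single band won't settle it. Dried (S)-ibuprofen precipitate contains a separate crystal form whose marker band coincides with the melt's.

Rehearse the practical with the exact acid and concentrations the class will use. Take wet samples immediately and at intervals through the hour, collecting cloudy liquid and sediment separately. Compare complete spectra, including 2850–3100 cm⁻¹, with the liquid free acid, the starting salt and any available crystals. Turn the same particles between crossed polarizers, which are a better first choice here than second harmonic imaging, since that misses many racemates. If you see birefringence or new or sharpened peaks, confirm by powder diffraction.

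Have the students repeat both microscope checks, and schedule the oiling-out observation for the period when the spheres match the liquid fully and show no order.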